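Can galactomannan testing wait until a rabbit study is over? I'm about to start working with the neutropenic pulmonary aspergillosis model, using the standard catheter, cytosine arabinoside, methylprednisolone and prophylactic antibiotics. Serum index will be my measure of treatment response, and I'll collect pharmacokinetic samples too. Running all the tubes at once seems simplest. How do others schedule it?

Most tubes can wait, but the baselines can't. Some rabbits in that setup read higher than 3 before inoculation and just stay there, telling you nothing about treatment. It can take out around a third of your response data. The evidence amounts to anecdote, so see what your own animals show.

Run serum when they arrive, repeating positives during acclimatization, and again after preparation. Read it before allocating anyone. Rule out rabbits above 3 and recheck weaker positives. You can try swapping those positive from arrival for screened spares, though that isn't a demonstrated fix. If they convert after preparation, check drugs, fluids and feed before preparing more.

If you've already inoculated, keep the affected rabbits' pharmacokinetics and exclude their galactomannan. Subtracting baseline would make them look like perfect responders.

Why does it happen? We don't know. They're most likely false positives, and the individual rabbit, antibiotics, catheter fluids and dietary galactomannan are all just candidates.

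So test twice, and inoculate only those you've confirmed negative.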